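A histologist would expect warmth to improve a slow stain by speeding diffusion. With thawed, unfixed human brain in Golgi-Cox solution, however, warmth speeds self-digestion, probably ahead of the stain's arrival, and far fewer neurons show up.

A chemist may likewise trust that patient crystallisation preserves a compound. Yet weeks in ethanol and water can occasionally convert an aromatic trifluoromethyl group into a carboxylic acid. Both procedures give the material time to become something else.

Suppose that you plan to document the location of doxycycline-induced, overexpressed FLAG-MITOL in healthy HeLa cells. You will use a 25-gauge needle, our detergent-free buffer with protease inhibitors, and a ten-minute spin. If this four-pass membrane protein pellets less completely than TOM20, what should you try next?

The homogenate, too, is free to react during processing. Pellet signal can be lost as the neurons are, and soluble MITOL, like the acid, can be a product of the procedure. Accepting it would understate the mitochondrial share.

Tagged MITOL can detach substantially after lysis, probably through the ATPase p97. Inhibitor plus stepwise spins gives usable fractions, although the inhibitor's part is unproven.

1. Homogenise on ice with the p97 inhibitor NMS-873 at 10 µM, alongside a vehicle sample. Do not pretreat cultures.
2. Remove nuclei, then spin at 3,000 × g and 100,000 × g without delay.
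3. Blot equal cell equivalents of the input, both pellets and the final supernatant.
4. If the soluble share does not fall, titrate the inhibitor and compare promptly spun homogenate with some left standing.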